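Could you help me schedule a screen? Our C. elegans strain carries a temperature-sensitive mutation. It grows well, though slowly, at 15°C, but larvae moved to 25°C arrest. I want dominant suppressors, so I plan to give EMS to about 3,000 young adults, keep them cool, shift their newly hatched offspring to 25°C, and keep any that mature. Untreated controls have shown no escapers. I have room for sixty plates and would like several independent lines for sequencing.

Your selection is fine, but give the EMS to L2 larvae. An EMS lesion becomes a permanent mutation only after a variable number of replications. With adult parents, that often happens after fertilization, so an F1 may be rescued in its body while lacking the suppressor in its germline. Expect most such candidates to be dead ends.

1. Bleach gravid adults, hatch the eggs without food, and then feed the larvae at 15°C.
2. Use a pilot plate to time the first molt, when pumping and movement pause. Treat the main batch after that molt. L1 through L3 is acceptable, since the evidence favoring L2 within that range is slight.
3. Spread the parents over all sixty plates and select throughout the brood, keeping each plate's offspring separate. Sibling clusters are usually small. Single several survivors per plate, since some will be sterile, but count one line per plate.
4. Retest the F2 at 25°C. Divide the number of transmitting candidates by the number of fertile candidates, and treat earlier if that fraction is low.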